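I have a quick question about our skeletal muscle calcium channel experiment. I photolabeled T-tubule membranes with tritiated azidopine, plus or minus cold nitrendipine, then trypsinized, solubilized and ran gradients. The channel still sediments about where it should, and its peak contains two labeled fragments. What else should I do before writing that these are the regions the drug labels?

Look through the rest of the tube. A nicked channel may sediment almost normally after shedding a heavily labeled fragment. Evidence for this is slim, so check directly. Run every fraction and the pellet on gels, detecting label and protein, and identify all competable bands by sequencing or mass spectrometry, since channel pieces can hide among labeled contaminants near the top. Also run an unfractionated digest of labeled, purified channel. Labeled bands that your peak lacks suggest shedding, although purification can change the pattern. Until then, your claim covers only the peak.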